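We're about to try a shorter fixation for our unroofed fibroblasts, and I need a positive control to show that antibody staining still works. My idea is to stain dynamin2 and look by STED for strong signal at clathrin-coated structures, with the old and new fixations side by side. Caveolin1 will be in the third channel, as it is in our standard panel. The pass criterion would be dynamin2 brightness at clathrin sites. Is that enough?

Yes, that is a sound control. Dynamin2 is well established at clathrin-coated structures, so you are asking whether the new protocol recovers a known signal.

Dynamin2 causes trouble when its partial overlap with caveolin1 is taken as evidence that it resides at caveolae. On fibroblast sheets, the wild-type protein overlaps something like a tenth of them, although endogenous dynamin has no substantial presence there. Your criterion is brightness at clathrin sites, however, and that minor overlap cannot change the verdict. You have no caveolar claim that would call for matched patches or electron microscopy.

Stain both sets of coverslips from the same antibody dilution and image them with identical settings. Outline the coated structures in the clathrin channel, measure dynamin2 within those outlines, and subtract the local membrane background. Include a coverslip without the dynamin2 primary antibody, and compare several cells for each fixation, without expecting every lattice to be equally bright. If the signal stands well above that blank and is comparable to the old protocol's, pass the control.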